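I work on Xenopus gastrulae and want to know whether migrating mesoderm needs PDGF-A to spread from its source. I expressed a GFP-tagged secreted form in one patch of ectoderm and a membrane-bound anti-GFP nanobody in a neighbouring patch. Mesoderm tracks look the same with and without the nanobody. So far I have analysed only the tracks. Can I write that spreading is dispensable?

Not yet, because a nanobody can miss a ligand despite a compatible tag. Check that GFP accumulates on the neighbouring patch only when the trap is present. If it does not, try the ligand's receptor, PDGFRα, in nearby cells that normally collect none. Confirm capture again, watch for receptor side effects, and measure ligand on mesoderm at matched stages and distances from the source. Expect incomplete depletion: the comparable worm sink displaces only about half its target cells. Your frogs may differ, and normal tracks could reflect sufficient leftover ligand.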